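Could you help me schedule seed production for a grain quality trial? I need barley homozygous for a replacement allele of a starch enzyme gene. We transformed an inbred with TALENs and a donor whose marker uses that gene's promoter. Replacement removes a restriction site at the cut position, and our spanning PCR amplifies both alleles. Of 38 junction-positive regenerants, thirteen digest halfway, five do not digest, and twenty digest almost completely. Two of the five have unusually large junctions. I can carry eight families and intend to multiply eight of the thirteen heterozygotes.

Your schedule depends most on which parents you keep, and I would change them. Those thirteen are not yet known to be heterozygotes. A donor carrying the target's promoter can recombine with itself or another copy, form your junction, and integrate anywhere. Half digestion can come from a simple mutation or from tissue that never makes seed. You could spend a season multiplying families with no replacement.

1. This week, map your primers against all the transferred DNA, including the marker and TALEN cassettes.
2. Repeat the digest beside the untransformed inbred, which must cut completely. Score cut signal over total signal as roughly 0, 50, 75 or 100%.
3. Give the first five places to the fully resistant plants. Loss of both sites probably reflects the strong, early cutting that yields heritable replacement. Include the two with large junctions, because true targeting can use end joining on one side. Give the last three places to half-digested plants.
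4. Self them and genotype about twelve offspring each. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n offspring is 1 − 0.75^n, or 97% for twelve. Sow more if you suspect chimerism.
5. Use a PCR specific to the original allele to find seedlings that lack it but retain the junction. Sequence their spanning products to confirm that only the donor-derived allele is present. Drop families whose junction segregates independently of the target.
6. Check both ends by DNA blotting and long-range PCR, even where the screened junction looked perfect.
7. Multiply only verified homozygotes with an intact gene.

Allow one generation for this testing before counting on seed increase. The ranking has little evidence behind it, and end joining alone can produce full resistance, so book the plots after step 6.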